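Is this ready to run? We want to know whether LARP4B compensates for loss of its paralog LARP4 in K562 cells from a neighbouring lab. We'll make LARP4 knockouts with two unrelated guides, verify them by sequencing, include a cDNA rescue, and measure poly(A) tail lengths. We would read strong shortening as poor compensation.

Most people would ask about off-target cutting, but unrelated guides and a rescue cover that.

My concern is that you're judging a backup without knowing that it's there. Whatever a parent lacks, its clones and rescued lines lack too, so they can all agree and still mislead. If your stock doesn't make LARP4B, the knockout leaves both proteins missing, and you could underestimate their overlap. If it doesn't make LARP4, you remove nothing.

For K562 this is only a suspicion. It comes from HAP1, where wild-type stocks can lack FASTKD2 while expressing its five relatives, although other labs' stocks appear to have it.

To settle it, run RT-PCR and immunoblots for both paralogs on your own cells before ordering guides, beside a line known to express them. If the target is missing, change lines. If LARP4B is missing, restore it in both parent and knockout, where a smaller knockout effect would support compensation. After editing, blot again for a rise or fall in LARP4B, and check that rescue reverses any shift.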